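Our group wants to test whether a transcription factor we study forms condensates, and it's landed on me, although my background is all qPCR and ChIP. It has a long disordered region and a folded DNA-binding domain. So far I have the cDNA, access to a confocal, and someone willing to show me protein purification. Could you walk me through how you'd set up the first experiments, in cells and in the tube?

I'd start in cells while you get the purification going. Make mEGFP fusions of the full-length protein, a version lacking the disordered region, and the disordered region alone, keeping a nuclear localisation signal on each. Stick to monomeric tags, since self-associating ones such as GST or tetrameric fluorescent proteins can turn weak interactions into visible foci. Transfect lightly, include mEGFP alone, and image live the next day. Look for foci appearing above a threshold nuclear intensity, then test for fusion and recovery after photobleaching. Immunostain the endogenous protein too, because overexpression makes many proteins cluster.

For the tube, express the same constructs in E. coli with a cleavable His-MBP tag, overnight at 18°C. Purify by nickel and size exclusion in 500 mM NaCl to discourage condensation. Add a nuclease during lysis and aim for an A260/A280 near 0.6, since nucleic acid contamination changes the results.

Spin out aggregates, cleave off MBP, and test 0.1 to 20 µM protein in 20 mM HEPES pH 7.5, 1 mM DTT and 50, 150 or 300 mM NaCl. Image after 15 to 30 minutes on passivated glass. Liquid droplets are round, fuse, and usually dissolve on dilution. If none form, add DNA carrying your motif before trying 5 to 10% PEG, which makes many proteins condense.

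Foci can also just reflect clustered binding sites, so include a DNA-binding mutant. If things look promising, tag the endogenous gene and use your ChIP and qPCR to test whether condensation matters.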